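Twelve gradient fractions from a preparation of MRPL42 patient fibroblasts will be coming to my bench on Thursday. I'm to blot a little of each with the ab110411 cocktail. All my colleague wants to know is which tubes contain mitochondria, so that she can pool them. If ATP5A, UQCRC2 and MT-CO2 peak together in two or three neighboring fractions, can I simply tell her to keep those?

Yes, I can. I'd be wary if she were asking whether complex IV is spared, because MRPL42-deficient fibroblasts keep a normal-looking MT-CO2 band despite a deficient complex. That question would need COX4 and an enzyme assay. But she only needs to locate mitochondria, and their proteins mark the right tubes whether or not complex IV is active. I'll load an equal volume of each fraction, probe with the cocktail as usual, and give her the numbers of the tubes where the bands peak together.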